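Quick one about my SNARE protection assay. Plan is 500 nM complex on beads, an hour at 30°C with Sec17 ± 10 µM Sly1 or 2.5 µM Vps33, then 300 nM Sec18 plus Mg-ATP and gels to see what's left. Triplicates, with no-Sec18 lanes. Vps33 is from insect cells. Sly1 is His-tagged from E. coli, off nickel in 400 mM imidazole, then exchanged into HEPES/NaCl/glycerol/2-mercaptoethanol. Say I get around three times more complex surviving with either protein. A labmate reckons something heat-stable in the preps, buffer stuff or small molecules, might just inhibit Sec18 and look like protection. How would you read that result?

I'd read it as Sly1 and Vps33 each protecting the SNARE complex from disassembly by Sec17 and Sec18. A heat-stable contaminant is an unlikely explanation for a threefold effect with these preps.

For your labmate to be right, something would have to survive purification and still inhibit Sec18 substantially after dilution into the assay. The obvious candidate is the 400 mM imidazole, but you've exchanged that out. As a rough illustration, even a modest hundredfold exchange followed by a tenfold dilution would leave only 0.4 mM, far too little to be a plausible inhibitor. Free nickel and other small molecules are removed in the same step. What remains is HEPES, NaCl, glycerol and 2-mercaptoethanol, ordinary ingredients that Sec18 tolerates at normal working concentrations, and adding the same volume of storage buffer to the minus-protein tubes makes them common to both arms.

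Vps33 also comes from a different host, so you'd need two separate preps each to carry an inhibitor at a level that happens to give about the same effect. It's much simpler that two related SM proteins, both known SNARE binders and present at twentyfold and fivefold excess over the complex, are doing it themselves.

I'd go ahead as planned, normalise each condition to its no-Sec18 lane, and report roughly threefold more complex surviving with either protein at that time point, along with the spread of your triplicates.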